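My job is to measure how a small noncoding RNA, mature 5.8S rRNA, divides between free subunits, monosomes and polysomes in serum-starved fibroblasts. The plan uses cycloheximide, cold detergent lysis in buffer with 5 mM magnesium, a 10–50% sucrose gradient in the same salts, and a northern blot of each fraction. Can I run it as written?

I'll be inferring where something was in life from where it sits after processing, and processing can remove whatever is poorly secured. Rice leaves made transparent for microscopy can lose fluorescent protein signal, possibly because too little fixative gets inside. On gradients, a loosely attached RNA can slip off ribosomes and look free unless it is heavily cross-linked.

But that requires a weak attachment. The 5.8S RNA is a structural part of the large subunit, base-paired to 28S rRNA and packed among ribosomal proteins. In cold buffer with magnesium, it goes wherever that subunit goes.

The plan is ready, then. I'll run native gradients, assign fractions from the absorbance trace, and report the shares of 5.8S signal in the 60S, 80S and polysome regions.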